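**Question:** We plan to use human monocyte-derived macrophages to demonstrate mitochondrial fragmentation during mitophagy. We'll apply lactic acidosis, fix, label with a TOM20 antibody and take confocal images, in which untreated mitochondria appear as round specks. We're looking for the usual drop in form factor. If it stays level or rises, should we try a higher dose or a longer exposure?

**Best answer:** Dye loss from depolarised mitochondria is the usual suspect, but your antibody doesn't depend on membrane potential.

Look instead at your reliance on geometry to identify an event. Unrelated things can draw the same figure and get the same label. Detectors that map radioactive particles using high-voltage gas register convincing spots from mere dust, probably through charge buildup.

For you, a budding speck can imitate a fused rod. Since round specks already score near the minimum of 1, you might dismiss a working treatment and escalate it needlessly.

In these cells, fragmentation can come with increased form factor, probably owing to budding, though an increase alone proves nothing about direction. Keep your dose and add electron microscopy at the same time point. Measure the longest diameter of 100–150 profiles per condition across several donors. A shift towards smaller profiles is consistent with fragmentation, even if form factor goes up.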